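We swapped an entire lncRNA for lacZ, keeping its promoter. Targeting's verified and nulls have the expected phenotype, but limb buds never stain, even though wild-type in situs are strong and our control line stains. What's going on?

Most likely, the swap removed something the reporter needs besides the promoter. Limb enhancers or splicing elements can sit within a lncRNA's introns or exons, so although many whole-gene replacements stain well, you can get a good null and a silent reporter. The phenotype doesn't depend on lacZ working, and your control line largely clears the reagents.

Start with RT-qPCR for lacZ and the remaining lncRNA in het limb buds, at the stage when your in situs are strongest. Use DNase and no-RT controls, since lacZ has no introns. The intact allele is your internal control, and the result splits the possibilities:

- If lacZ RNA is absent, a lost regulatory element is the favorite. Look across the deleted interval for conservation and limb ATAC-seq or H3K27ac peaks, then test candidates in a transgenic reporter assay.
- If the RNA is absent and the selection cassette is still there, it may be interfering with the promoter or attracting methylation. Check by PCR and remove it with Cre or Flp, as appropriate, before building anything new.
- If lacZ RNA is plentiful, it may not be translated. Leftover lncRNA sequence can contain upstream start codons or hold the transcript in the nucleus. Use 5' RACE to check the leader and Kozak context, and a lacZ in situ to check location.
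- If the RNA is present but low, you may just be below detection. Try homozygotes, fix for 15 to 30 minutes in cold 0.2% glutaraldehyde, and use Salmon-gal with TNBT alongside wild-type littermates.

If you need a new reporter, keep exon 1 and the first intron and replace from exon 2 onward, giving lacZ its own start codon and Kozak sequence. An insertion that leaves the gene body in place is another option. Neither is guaranteed, so check a few hets against your in situs. Keep the full deletion for phenotyping, since the retained RNA could still function.

For expression, rely on the in situs, once you've confirmed that the probe gives no signal in nulls. Also measure neighboring genes in null limb buds, because a deleted enhancer could be causing the phenotype itself. An early polyA insertion or a transgenic rescue would help settle that before you attribute it to the RNA.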